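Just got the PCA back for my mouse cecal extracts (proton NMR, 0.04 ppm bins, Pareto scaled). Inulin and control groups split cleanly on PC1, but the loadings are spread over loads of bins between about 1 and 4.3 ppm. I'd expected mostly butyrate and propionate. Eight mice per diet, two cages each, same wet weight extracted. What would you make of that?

That is plausible for inulin, which changes sugars, amino acids and other fermentation products as well as butyrate and propionate. Pareto scaling also favours large signals, and each sugar occupies many bins.

Look at the loading signs first. If nearly all point the same way, PC1 may reflect overall concentration, since equal wet weights can contain different amounts of water. Repeat the PCA after probabilistic quotient normalisation and see what survives. Mixed signs suggest a change in composition.

Normalisation won't remove broad background, probably from leftover macromolecules, which can inflate bins at 1 to 5 ppm even after methanol and chloroform extraction. Overlay the individual spectra and magnify the gaps between peaks. If the baselines fan apart, especially by diet, repeat the PCA after ultrafiltering (prewashed 3 kDa filters) or subtracting a local minimum baseline tuned to match filtered aliquots from each group.

Then overlay the group mean spectra. Extra peaks at 3.6 to 4.3 ppm in the inulin mice suggest residual fructan or fructose, which you can check against a spectrum of your inulin. Rerun without that region to see whether the split holds. If neighbouring bins have opposite loadings, look for pH shifts and align the peaks before binning.

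Test your original prediction directly by integrating butyrate at 1.56 ppm, propionate at 1.06 and acetate at 1.92 against your internal standard. If you recorded total content weights, calculate amounts per cecum too, because inulin often enlarges the pool without raising concentration much.

Finally, colour the scores by cage. Cage mates share microbes, so your replication is closer to two per diet than eight. Agreement between cages is encouraging, but next time use four or more per diet.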